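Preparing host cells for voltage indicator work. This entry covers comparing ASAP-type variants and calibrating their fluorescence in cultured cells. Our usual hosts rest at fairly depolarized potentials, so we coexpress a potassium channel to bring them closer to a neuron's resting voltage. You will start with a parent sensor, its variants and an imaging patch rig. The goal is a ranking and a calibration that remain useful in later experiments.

Use a weakly interfering channel, and avoid Kir2.1 where possible. Kir2.1 can halve a sensor's response and move its midpoint positive, probably through contact with the voltage-sensing domain. Single sensor mutations change the loss, so parent normalization leaves rankings biased.

1. Start with Kir2.2. Kir1.1 and TASK3 also interfere little. Kv10 requires depolarization to open, and KCa1.1 and KCa3.1 depend on depolarization or calcium, making them less convenient.
2. Titrate channel DNA against measured resting potential, because low interference says nothing about adequate hyperpolarization.
3. Clamp the parent and several variants from −120 to +80 mV, with and without channel. Controlling voltage exposes changes in the sensor that normal localization and currents would conceal.
4. Normalize to −120 mV and fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). This separates amplitude A from midpoint Vh and slope factor k. Almost flat curves give unreliable parameters.
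5. Compute ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). Require small losses, small midpoint shifts and preserved rankings before screening, since later validation cannot rescue rejected variants.
6. Plot each cell's ΔF against current density at −120 mV. Extra scatter and weaker responses at higher currents suggest interference. To exclude clamp error, use a nonconducting channel, such as Kir2.1-V302M, with which real interference persists.
7. If you must retain Kir2.1, try A79W in the sensor's S1 helix. It protects rEstus-NI substantially and rEstus2s almost fully, while slightly slowing the latter. Remeasure curves and kinetics in other backbones.
8. Calibrate at the experiment's Kir2.1 expression level, because distortion depends on dose and also affects 480/400 nm ratios.

This guidance rests on overexpression, and binding is inferred. Effects at native levels, or on dyes and opsin-based indicators, are not established. Where they matter, compare clamped curves with and without the channel.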